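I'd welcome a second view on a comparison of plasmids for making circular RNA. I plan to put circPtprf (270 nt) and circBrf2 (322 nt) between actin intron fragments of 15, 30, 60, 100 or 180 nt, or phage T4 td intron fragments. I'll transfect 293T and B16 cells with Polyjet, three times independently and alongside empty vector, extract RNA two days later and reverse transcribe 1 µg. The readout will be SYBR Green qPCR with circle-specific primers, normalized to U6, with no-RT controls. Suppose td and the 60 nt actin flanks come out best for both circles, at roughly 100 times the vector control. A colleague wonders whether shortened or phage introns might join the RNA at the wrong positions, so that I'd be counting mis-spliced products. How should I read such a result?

Your colleague's concern would matter if wrong junctions made up much of the signal. Divergent primers can amplify a slightly shifted junction, although primers spanning it are less tolerant. However, shortened actin flanks that retain their splice sites, branch point and pyrimidine tract should use the normal positions, and trimming too far usually just lowers yield. The td intron selects its sites through base pairing and is normally precise, though any td exon bases in your design will remain in the circle. Dominant mis-splicing with two different inserts and two splicing mechanisms seems unlikely.

The empty vector differs from your samples in another way: it makes no precursor, so it can't control for linear RNA carrying the same junction, from trans-splicing or transcription around the plasmid. No-RT controls won't reveal that either. To overturn the ranking, these products would need to dominate specifically in the best constructs. With such small exons, which favour joining within one molecule, I'd expect them to be a minority.

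The denominator also needs care. The vector signal is endogenous circle or assay background, and if these are mouse sequences, it may be close to nothing in 293T. That can shift the figure of 100 considerably, but it cancels when you compare constructs for the same circle in the same line. It doesn't cancel between circles or cell lines. U6 doesn't correct for transfection, but similar plasmids giving the same order across independent transfections make delivery a weak explanation.

I'd read the result as showing that td and the 60 nt actin flanks are your best producers of these circles, most likely correctly joined, and take both forward. Report the 100-fold as junction signal relative to vector. Sequencing an amplicon across the junction and checking RNase R resistance for those two designs is sufficient routine confirmation, and I'd expect both to pass.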